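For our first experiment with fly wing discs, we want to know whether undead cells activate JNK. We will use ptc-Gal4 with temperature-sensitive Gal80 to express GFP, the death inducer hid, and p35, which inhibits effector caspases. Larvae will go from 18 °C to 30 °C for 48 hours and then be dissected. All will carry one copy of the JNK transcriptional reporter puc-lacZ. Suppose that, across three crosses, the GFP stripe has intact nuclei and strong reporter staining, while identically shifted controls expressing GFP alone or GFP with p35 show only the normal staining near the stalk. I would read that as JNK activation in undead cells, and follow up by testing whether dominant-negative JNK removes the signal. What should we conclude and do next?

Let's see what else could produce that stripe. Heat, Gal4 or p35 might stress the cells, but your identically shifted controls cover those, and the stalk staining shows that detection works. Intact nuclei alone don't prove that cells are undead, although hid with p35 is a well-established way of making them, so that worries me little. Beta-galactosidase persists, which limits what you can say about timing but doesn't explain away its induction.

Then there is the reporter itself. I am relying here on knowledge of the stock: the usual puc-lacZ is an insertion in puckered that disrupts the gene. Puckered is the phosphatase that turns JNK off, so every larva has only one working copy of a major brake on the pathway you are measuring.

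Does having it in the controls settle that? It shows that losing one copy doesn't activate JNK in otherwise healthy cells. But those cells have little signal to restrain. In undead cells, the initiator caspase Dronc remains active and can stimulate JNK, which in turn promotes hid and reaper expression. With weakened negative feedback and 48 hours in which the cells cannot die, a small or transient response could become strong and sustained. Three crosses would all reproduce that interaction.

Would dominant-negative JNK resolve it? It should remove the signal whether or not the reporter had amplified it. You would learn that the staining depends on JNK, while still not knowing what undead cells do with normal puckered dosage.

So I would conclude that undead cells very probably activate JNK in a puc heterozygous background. Does that qualification change the next step? You asked whether these cells activate JNK, and you are making no claim about how strongly. A weaker brake could enlarge a response, but something must first switch the pathway on. Your controls carry the same single copy and have no stripe, so the trigger comes with hid. Stating the genotype when you report the result covers the dosage question well enough.

Nor does the long induction undermine the reading. With hid alone, 48 hours could destroy the very cells you want to score, leaving staining only in survivors. Here p35 blocks the effector caspases, and the intact nuclei in the GFP stripe show that the cells are still there to make and retain beta-galactosidase. Strong staining in those cells across three crosses is what JNK activation in undead cells predicts.

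What remains untested is whether this transcriptional signal really comes through JNK, and your proposed experiment asks exactly that. So accept your reading and go ahead with dominant-negative JNK on the same schedule, staining the original genotype alongside. I expect the stripe of reporter to fade substantially while the GFP cells remain.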